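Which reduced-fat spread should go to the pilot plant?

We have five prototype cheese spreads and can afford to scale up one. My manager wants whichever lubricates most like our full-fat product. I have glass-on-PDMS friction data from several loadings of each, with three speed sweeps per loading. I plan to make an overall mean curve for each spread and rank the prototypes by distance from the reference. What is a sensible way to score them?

Make every curve, especially the reference, from first sweeps of fresh loadings before you score anything. Sliding appears to break these emulsions and deposit fat that reduces friction afterwards. Full-fat spreads can shift more than dextrin-rich ones, so your overall means could select a prototype that matches a broken version of your product.

Start by confirming that each loading was new material, handled and rested identically, and given three ascending sweeps with no running-in on the sample. Rerun any that were not.

Next, calculate a mean at each speed for sweep one, another for sweep two and another for sweep three. Attach standard deviations across loadings, or preferably across independent batches. The first mean represents the product, and the others go in separate plots.

Look through the unsmoothed, untrimmed first sweeps for dips. They may occur around 0.3–0.5 mm/s, depending on your rig, and readings past one may already reflect coalesced fat.

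Now score each prototype by its absolute difference from the reference in first-sweep friction, at the boundary peak and at speeds you fix in advance. Include some within 2–200 mm/s, the range suggested for eating, where gaps tend to be smaller. A large low-speed mismatch might go unnoticed in the mouth.

There is no established correction for the breakdown, so also work out (μ₁ − μ₃)/μ₁ from each loading's first and third peaks. Little loss, a steady peak width and no dip suggest a spread that tolerates shear. Check whether your winner changes with sweep number, too.

Finally, put a stable Newtonian oil through the same sequence on new pins. If it drifts similarly, condition and clean the pins before remeasuring. Later sweeps are fine if only the surfaces change, or if the film is what interests you.

The evidence is mostly from model spreads, and coalescence is inferred, so examine rubbed and unrubbed samples under a microscope. Taste your finalists as well, because first sweeps are not proven to predict mouthfeel better.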